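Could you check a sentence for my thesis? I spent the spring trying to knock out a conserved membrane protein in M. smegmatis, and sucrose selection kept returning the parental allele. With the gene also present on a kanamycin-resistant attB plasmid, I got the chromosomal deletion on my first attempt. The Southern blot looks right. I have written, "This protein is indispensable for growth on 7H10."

Hold that sentence until you have tried taking the plasmid away. It may merely have helped the mutant through counterselection, and cells without it could grow perfectly well.

Electroporate your deletion strain with equal amounts of two hygromycin-resistant attB vectors, one empty and one containing the gene, in separate cuvettes. Plate on 7H10 with hygromycin alone, wait for slow growers, and identify kanamycin-sensitive colonies. If the empty vector replaces the resident readily, and PCR and blotting show no intact gene, you have your viable knockout. If replacement works only with the gene aboard, your sentence is well supported.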